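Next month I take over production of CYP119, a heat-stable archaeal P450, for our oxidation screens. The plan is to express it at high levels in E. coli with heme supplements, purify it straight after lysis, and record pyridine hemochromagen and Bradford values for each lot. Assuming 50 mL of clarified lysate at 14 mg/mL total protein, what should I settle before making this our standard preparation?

Those two readings come from different things: hemochromagen counts heme, while Bradford counts protein whether it carries heme or not. Their molar ratio gives occupancy, which can be poor in a perfectly clean preparation. Overexpressed CYP152 decarboxylases outrun the heme supply of E. coli and purify about half loaded even from supplemented cultures. Incubating their lysate with hemin takes them to about three quarters.

CYP119 belongs to another family. If it too leaves the cell partly empty, and if it can accept heme afterward, I can expect a gain from the same treatment.

I will split the first lysate into two 25 mL portions and purify one immediately. High occupancy there would settle the matter in favour of direct purification. The other portion holds 350 mg of protein, so at 0.02 mg hemin per mg it gets 7 mg, followed by 16 hours of incubation and identical purification. Misbound heme can inflate the ratio, so I will assay activity in both. The incubation becomes standard only if it improves occupancy and total activity together.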